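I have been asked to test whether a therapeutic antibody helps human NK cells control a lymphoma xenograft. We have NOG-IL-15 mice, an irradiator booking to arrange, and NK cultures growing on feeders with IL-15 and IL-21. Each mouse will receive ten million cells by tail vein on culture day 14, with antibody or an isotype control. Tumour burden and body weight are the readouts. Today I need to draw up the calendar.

My instinct is to feed cytokines to the end for maximum killing. But freshly stimulated cells can make irradiated IL-15 mice lose weight within two days, drastically with some donors. I could lose animals before the tumours respond, or wrongly blame the antibody.

The key date is therefore day 12, when I will wash the cells and reseed them with no cytokines at all, even IL-15. Rested cells can still engraft and attack antibody-coated tumours. I will grow extra and count viable cells again on day 14. Against an unrested aliquot, CD69 should be lower, while CD16, which the antibody needs, should remain, along with NKp46, NKG2D and CD38.

I will book 0.9 Gy for day 10, since even 1.5 Gy is hard on this strain.

Support for this schedule is thin, and other labs' experience is mixed. I will try each donor first alongside mice given radiation alone, looking for steady daily weights and undetectable plasma human interferon-gamma. Continued cell-related weight loss would prompt up to four days' rest, viability permitting.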